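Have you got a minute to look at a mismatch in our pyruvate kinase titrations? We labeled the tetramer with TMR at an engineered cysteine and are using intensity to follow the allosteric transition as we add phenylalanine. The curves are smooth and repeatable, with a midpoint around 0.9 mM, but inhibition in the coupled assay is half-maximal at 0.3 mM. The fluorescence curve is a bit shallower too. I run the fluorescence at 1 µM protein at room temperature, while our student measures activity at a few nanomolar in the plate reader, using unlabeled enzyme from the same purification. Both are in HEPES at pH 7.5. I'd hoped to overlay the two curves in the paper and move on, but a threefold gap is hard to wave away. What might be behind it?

My best bet is that TMR has shifted the allosteric equilibrium toward the active state, since you are comparing labeled with unlabeled enzyme. Have your student run both through the phenylalanine inhibition assay on one plate.

1. If the labeled enzyme shifts toward 0.9 mM, the dye is responsible. Check incorporation, since mixed tetramers could flatten the curve and unlabeled ones could mask the shift. Try a less sticky dye, another site, or tryptophan fluorescence on unlabeled enzyme.
2. If both give 0.3 mM, match the conditions, including magnesium, potassium and temperature, as plate readers often run warm. PEP matters too, but it opposes phenylalanine, so omitting it from the cuvette should lower that midpoint and cannot explain your gap. Repeat the titration with the assay's PEP concentration, leaving out ADP to prevent turnover.
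3. If the gap persists, tetramers may be dissociating at nanomolar concentration and becoming easier to inhibit, particularly with the M2 isoform. Titrate 10 nM labeled enzyme with and without 1 µM unlabeled enzyme, and compare with activity at matched concentration.

If none of these closes the gap, the dye probably reports a different step from the one that inhibits catalysis. Binding, conformation and activity need not share a midpoint in an allosteric enzyme, so show both curves with their conditions stated.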